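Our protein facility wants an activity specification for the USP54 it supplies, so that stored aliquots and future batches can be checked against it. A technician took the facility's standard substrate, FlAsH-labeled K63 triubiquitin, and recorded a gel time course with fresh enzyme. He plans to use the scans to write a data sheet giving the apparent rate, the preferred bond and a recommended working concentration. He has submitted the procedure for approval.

The substrate needs replacing before this is approved. FlAsH impairs USP54, so the sheet could undersell the enzyme and tell users to add more than they need. Repeating the assay on every batch would simply repeat the bias. There is no established correction factor, and desalting may fail because it is unclear whether bound or free dye does the harm. Revise the procedure as follows.

1. Make an acceptor ubiquitin with a short, single-cysteine tail in place of its last glycine. This confines it to the proximal position.
2. Incubate 180 µM K63 diubiquitin with a tenfold excess of acceptor, plus E1, UBE2N/UBE2V1 and Mg-ATP, at 37 °C. When the diubiquitin is used up, recover the trimer by cation exchange.
3. Reserve some for controls. Treat the rest with 1.1 equivalents of TAMRA–maleimide for one hour at room temperature in PBS containing 1 mM TCEP. Stop with 5 mM DTT, dialyze, and finish with size exclusion.
4. Qualify the substrate before recommending any concentration. Choose the enzyme level on unlabeled chains, then compare both substrates at that level by Coomassie. If the labeled one lags, test the dye-free tagged chains, and unlabeled chains spiked with free dye, to find out why.
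5. For the batch assay, begin with 300 nM USP54 and 3 µM substrate at room temperature in PBS with 5 mM DTT. Withdraw samples between 1 and 60 minutes, including some with little conversion. Resolve them on 4–12% Bis-Tris gels, scan for TAMRA, and then stain.
6. Record the first products. USP54 should give fluorescent monoubiquitin and unlabeled diubiquitin, showing a cut next to the proximal unit. Fluorescent diubiquitin would indicate the distal bond. Lingering diubiquitin is no reason to reject a batch, since it is cut more slowly.
7. Fit the surviving trimer fraction to exp(−k_obs·t), and list k_obs as an apparent rate alongside the assay conditions.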